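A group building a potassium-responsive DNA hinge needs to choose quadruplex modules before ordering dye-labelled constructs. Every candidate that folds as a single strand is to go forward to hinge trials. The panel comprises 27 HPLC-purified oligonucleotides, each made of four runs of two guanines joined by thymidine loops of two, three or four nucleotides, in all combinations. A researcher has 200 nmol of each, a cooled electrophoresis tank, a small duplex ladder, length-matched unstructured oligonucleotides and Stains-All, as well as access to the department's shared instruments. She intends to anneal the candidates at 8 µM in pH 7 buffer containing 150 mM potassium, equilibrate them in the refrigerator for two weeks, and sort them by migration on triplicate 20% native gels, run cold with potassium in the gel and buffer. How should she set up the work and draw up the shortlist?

Sorting quadruplexes by migration works best for stable folds of three or more quartets, which stay folded throughout a run and are much more compact than the open strand. These candidates are only 14 to 20 nucleotides long and can form just two quartets alone. Folding changes their size modestly, and bound potassium offsets some charge, so a folded monomer may run very close to its unstructured control. Weaker members may also open and close during the run, while a compact dimer could land near an unfolded monomer. How many would be misplaced is uncertain, but discarding real folders is a serious risk when every one is meant to advance.

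Cold running and potassium in the gel deal reasonably with heating and ion loss, and HPLC purification makes truncated strands a minor concern. Two weeks is ample for folding, although it also gives multimers time to accumulate. None of this makes band position diagnostic. Triplicates would reproduce the same ambiguity, and a duplex ladder cannot count strands in objects of a different shape.

A better test would establish folding and strand number separately. Quadruplex melting lowers absorbance at 295 nm, and the melting temperature of a single-stranded fold is independent of concentration, whereas that of a multimer rises with it. A shared spectrophotometer with temperature control should manage this using under a quarter of each stock.

She should therefore base the shortlist on melting and cooling curves at 295 nm for all 27 candidates, at about 4 and 40 µM in the potassium buffer, ramping slowly from near 5 °C. Every candidate with a reversible transition whose midpoint agrees within about two degrees at both concentrations goes forward, even if it migrates with its unstructured control. The planned gels then serve as supporting evidence of multimers, with no candidate rejected on migration alone.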